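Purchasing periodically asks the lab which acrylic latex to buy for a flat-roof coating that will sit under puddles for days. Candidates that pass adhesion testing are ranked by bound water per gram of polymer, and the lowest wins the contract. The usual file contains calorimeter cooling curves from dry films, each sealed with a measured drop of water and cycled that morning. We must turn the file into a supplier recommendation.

These films first met water on the morning of the scan. Their bound water could be up to half too low despite cycling, so a slow absorber might win undeservedly.

1. **Start again with weighed dry films of equal thickness and annealing history, immersed for a week in excess deionized water.** Penetration needs that time.
2. Follow the mass of duplicates daily, because seven days is established for only a few acrylics. If any keep gaining, label the ranking as specific to that duration.
3. Seal the soaked films hermetically and cycle at 5 °C/min between −60 and 60 °C. After heating, cooling and reheating, read the next cooling curve, where the water populations separate.
4. Divide the heat near −20 °C by about 290 J/g, which allows for supercooling, to find free water. Calculate (wet mass − dry mass − free water) ÷ dry mass.
5. Recommend the lowest scorer once the values roughly track weighed uptake. First give any film lacking a peak near −45 °C more soaking, since its advantage may be temporary.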